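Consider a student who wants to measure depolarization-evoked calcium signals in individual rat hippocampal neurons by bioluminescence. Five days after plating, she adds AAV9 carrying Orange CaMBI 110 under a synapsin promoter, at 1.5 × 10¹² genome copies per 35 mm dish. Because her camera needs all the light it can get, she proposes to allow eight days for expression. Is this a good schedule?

The heavy viral dose is the warning sign. Overexpressed Orange CaMBI 110 gathers into puncta, and affected neurons still fluoresce but emit little bioluminescence and do not respond to stimulation. Extra days can therefore cost usable cells. She should plan for day 4 after transduction, since aggregation can be extensive by day 5. That timing rests on limited evidence, so she should inspect fluorescence at high magnification daily from day 3. Faint, diffuse cells may need another day, whereas punctate cultures need replacing. She should exclude punctate cells before examining responses.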